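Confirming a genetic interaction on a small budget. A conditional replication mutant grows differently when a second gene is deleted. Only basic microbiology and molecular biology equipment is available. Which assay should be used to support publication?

Use a serial dilution spot assay across a range of temperatures, with independent isolates and a complementation control. Assuming this is a temperature-sensitive yeast mutant, that is standard published evidence and costs little more than the plates.

Compare wild type, both singles and two or three independent doubles on the same plate, all in one background. Ideally, take them from a fresh cross, because replication mutants readily pick up suppressors.

Grow cultures at the permissive temperature, adjust to an OD600 of 0.5, make five tenfold dilutions and spot 3 to 5 µl on well-dried plates. Try 25, 28, 30, 32, 34 and 37°C, photograph at two and three days, and repeat on three separate days. The most informative temperature is usually where the conditional mutant just starts to struggle. Fivefold dilutions resolve smaller differences.

Then put the deleted gene back on a low-copy plasmid under its own promoter, alongside an empty vector. Restoring the single mutant's behaviour shows that the deletion is responsible. If the deletion grows poorly by itself, the double must differ from the product of the two singles' relative fitnesses to count as an interaction.

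If the double grows better than the conditional single, the add-back matters most, since even independent isolates can each acquire a suppressor. Many ts proteins are unstable, so before claiming a role for the deleted pathway, blot the mutant protein in wild type, the single and those same isolates after a few hours at the restrictive temperature. Restored protein could explain the rescue by itself. If you can't blot, report the suppression and leave the mechanism open.

Other assays are better in particular cases:

- Tetrad dissection is best if the double may be dead, and about 20 tetrads usually suffice. Without a micromanipulator, use random spore analysis.
- A plasmid shuffle suits very sick doubles, since a URA3 plasmid carrying the wild-type gene keeps them healthy until you test them on 5-FOA.
- Liquid growth curves put numbers on a subtle effect. Compare doubling times from at least three independent cultures per genotype.
- Colony counts after a timed shift to the restrictive temperature distinguish death from reversible arrest.

Freeze the strains as soon as they're verified, and keep a thermometer beside the plates, because one degree can change the result.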